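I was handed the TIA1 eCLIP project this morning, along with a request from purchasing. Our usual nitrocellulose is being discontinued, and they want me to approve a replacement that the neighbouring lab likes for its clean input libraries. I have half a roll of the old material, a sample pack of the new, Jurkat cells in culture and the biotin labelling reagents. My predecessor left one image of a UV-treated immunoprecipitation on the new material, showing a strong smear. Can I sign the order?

My first instinct is to say yes, since protein sticks to nitrocellulose and free RNA is supposed to pass through. But some RNA that was never crosslinked can stay put too, and how much depends on the product. One lane can't show me that share. The neighbours' clean inputs don't settle it either. They tell me the sheet brings little RNA with it, and such a sheet could still hold on to more of mine.

What I most need is a lane from cells that never saw UV. I'll harvest two equal batches, irradiate one, pull down TIA1 from each and ligate biotinylated cytidine where the RNA adapter would go. Then I'll halve both samples so that each membrane gets the same pair, and develop them by chemiluminescence.

I'll draw my box over the region I'd cut for a library, use the same unsaturated exposure for both lanes, subtract nearby background and divide plus-UV by minus-UV. One over that number is roughly the share that doesn't need UV. A little under a tenth would be ordinary, though a fifth or more can happen. The evidence behind those figures is narrow, so a ratio under five just means I look harder. If the minus-UV smear fades on the old roll, I'll suspect the new membrane. If both lanes are faint, I'll check the crosslinker and my recovery.

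What if the new one does look worse? I shouldn't refuse it on a picture, because this background usually leaves enrichment over size-matched input much the same. I'd make duplicate libraries on each and compare peak fold-enrichments, which significant peaks come back, and the repetitive and abundant RNA families. My yardstick would be how closely duplicates on one membrane agree. I'd also search the inputs for foreign sequences, as a separate check on contamination.

If old and new agree that closely and the inputs are clean, I'll sign. For now, I'm reserving that half roll.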